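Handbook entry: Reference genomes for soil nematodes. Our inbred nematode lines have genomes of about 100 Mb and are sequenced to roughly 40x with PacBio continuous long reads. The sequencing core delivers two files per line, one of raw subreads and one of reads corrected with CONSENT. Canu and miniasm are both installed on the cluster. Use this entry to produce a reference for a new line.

Corrected reads that suit one assembler can fail in another. At this genome size, substituting CONSENT for Canu's own correction can reduce NGA50 more than tenfold and lose about a third of the assembly, even when miniasm handles that file well.

1. Give Canu the raw subreads and run all its stages. This choice matters most, because it avoids the substitution.
2. Run miniasm on the corrected file, and separately on raw reads followed by polishing. Prior correction can fragment miniasm assemblies too, while unpolished contigs retain read errors.
3. Compare total length, and length in contigs over 50 kb, with 100 Mb. Both should come close, and a large shortfall signals collapse.
4. Choose on contiguity, misassemblies and base accuracy, using the line's full data. Small or simulated tests can hide the damage, and even full Canu may lose to miniasm.
5. Restart any collapsed Canu run from raw reads before tuning, since looser filters are an unproven remedy.

The evidence is limited and does not cover HiFi or Nanopore reads, so make this comparison for each new species.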